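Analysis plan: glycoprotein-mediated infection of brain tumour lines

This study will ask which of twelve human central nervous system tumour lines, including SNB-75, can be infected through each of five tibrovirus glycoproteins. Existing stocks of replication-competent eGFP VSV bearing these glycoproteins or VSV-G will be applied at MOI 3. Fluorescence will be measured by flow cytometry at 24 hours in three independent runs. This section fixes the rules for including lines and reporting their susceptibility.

Conventional analysis excludes lines that VSV-G fails to infect and scales the remaining results to VSV-G, which wrongly assumes that this envelope enters every line able to support the core. SNB-75 resists VSV-G but is efficiently infected when the core bears Beatrice Hill virus G. Exclusion would discard that true positive, and scaling would inflate it. We will proceed as follows.

1. All 72 combinations of line and envelope will be measured in each run. No smaller set will be used for triage, because a line can resist several envelopes and admit another. Ekpoma virus 1 and 2 glycoproteins, for example, infect human tumour lines broadly but are weak in SNB-75.

2. The outcome will be 100 × eGFP-positive single cells ÷ all single cells analysed. Gates will be drawn on uninfected cells of the same line.

3. A line will be included whenever at least one envelope infects it strongly. The working cutoff for strong infection will be recorded before data collection and applied equally to all six envelopes.

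4. Each VSV-G-negative line will be retested with all six viruses at MOI 3, alongside a susceptible reference line and background wells. Readings will be taken at 24 and 72 hours, since expression can lag. Where VSV-G succeeds only in the reference and another envelope is strong in the test line, the line will be retained and described as resistant to VSV-G-mediated entry. No responsible host factor will be assigned.

5. Lines that remain weak or negative throughout will be listed as unresolved, because these measurements cannot locate their block.

6. Conclusions will concern infection by the reporter, and will not extend to replication of the parent viruses.

7. The main table will give the mean percentage and range across runs for every envelope. VSV-G will appear alongside the others, and no value will be divided by it.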